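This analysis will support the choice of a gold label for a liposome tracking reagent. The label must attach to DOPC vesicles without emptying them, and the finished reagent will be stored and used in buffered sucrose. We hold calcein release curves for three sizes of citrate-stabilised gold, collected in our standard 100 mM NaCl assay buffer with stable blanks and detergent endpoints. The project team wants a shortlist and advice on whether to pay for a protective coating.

The shortlist must wait for measurements in the product's medium. Salt and citrate gold can together cause leakage that neither causes separately, so the saline curves could make us reject a usable label or buy an unnecessary coating. Stable blanks cannot expose that risk.

We will retest every size in sucrose and NaCl, both matched to the measured internal osmolarity, with common buffer, pH, vesicle batch and particle-to-lipid ratio. Salt dependence has little direct support across sizes, so each candidate needs its own comparison.

Percentage release will be 100 × (F − Fblank)/(FTriton − Fblank), using the sample signal, that medium's particle-free blank and the Triton-lysed signal. Free calcein will provide a quenching check.

Candidates that retain dye in sucrose will proceed to electron microscopy, light scattering and plasmon measurements. An intact vesicle may simply be unlabelled, particularly with gold of 50–60 nm.

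We will shortlist sizes that both bind and preserve contents, and consider coatings if none qualifies. Any label that causes release only in NaCl will carry a warning against saline dilution.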